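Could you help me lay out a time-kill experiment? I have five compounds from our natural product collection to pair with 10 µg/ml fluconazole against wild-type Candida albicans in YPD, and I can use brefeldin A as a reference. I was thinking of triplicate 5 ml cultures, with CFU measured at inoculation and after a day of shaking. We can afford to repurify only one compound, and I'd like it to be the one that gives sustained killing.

Keep those tubes shaking for three days. A partner can look excellent after one day and then fail: cyclosporin A keeps pace with brefeldin A at 24 h, but its cultures are multiplying again by 72 h.

1. Start your triplicates near 10⁵ CFU/ml. Add untreated and single-drug controls, and use fluconazole with 15 µg/ml brefeldin as the reference that stays suppressed.
2. Withdraw samples at 0, 24, 48 and 72 h, including from tubes with no visible growth.
3. Wash the cells and plate them without drugs. Include 100 µl undiluted to reach 10 CFU/ml, and dilute widely on the last two days.
4. Subtract the final log₁₀ CFU/ml from the initial value to get net kill. For empty plates, use the detection limit and give the kill as a lower bound. Record the first-day drop separately.
5. Repurify the compound that leaves the fewest viable cells at 72 h. If more than one leaves none detectable, treat them as equal and choose the easiest to purify.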